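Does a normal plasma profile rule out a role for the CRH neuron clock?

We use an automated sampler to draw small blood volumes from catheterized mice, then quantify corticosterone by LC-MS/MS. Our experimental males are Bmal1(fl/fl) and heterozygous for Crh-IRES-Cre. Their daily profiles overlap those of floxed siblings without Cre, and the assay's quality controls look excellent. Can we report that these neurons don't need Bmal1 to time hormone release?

Best answer: That report could call a clock dispensable when it was never removed. With a single Crh-IRES-Cre allele, paraventricular CRH neurons keep BMAL1, presumably through incomplete recombination. However precise your assay, you need mice with two Cre copies.

1. Mate your Crh(Cre/+); Bmal1(fl/fl) animals together. A quarter of the pups will be Crh(Cre/Cre) knockouts, and the rest supply one-copy and Cre-negative controls.
2. Test for both the knock-in and wild-type Crh alleles, because a Cre-positive band doesn't give copy number.
3. Obtain Crh(Cre/Cre); Bmal1(+/+) mice from the parental line. They address the side effects that normally make people keep Cre heterozygous. If they are abnormal, don't use the homozygous design.
4. Before scaling up, give separate one-copy and two-copy floxed mice intraventricular colchicine, perfuse 24 hours later, and stain for CRH and BMAL1. Knockouts should lose BMAL1 in CRH neurons, keep it in neighboring cells and the suprachiasmatic nucleus, and have normal CRH neuron counts.
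5. Habituate the sampling cohort for a week, allow one day of darkness, and sample at four-hour intervals for three more dark days, within blood volume limits. Light cycles can drive these neurons even without BMAL1.
6. For each mouse and day, divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with subjective dusk at 12. These windows suit feces, which lag plasma, so check that they capture your controls' peak and trough.
7. Apply a Rayleigh test to individual peak times, since averaging makes scattered peaks look flat. Pool controls only if they retain BMAL1 and cycle alike.

Expect lower, less consistently timed peaks in knockouts. Support is limited to males and labs report mixed outcomes, so let your staining decide. Attributing an effect specifically to the paraventricular nucleus will require local manipulation.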